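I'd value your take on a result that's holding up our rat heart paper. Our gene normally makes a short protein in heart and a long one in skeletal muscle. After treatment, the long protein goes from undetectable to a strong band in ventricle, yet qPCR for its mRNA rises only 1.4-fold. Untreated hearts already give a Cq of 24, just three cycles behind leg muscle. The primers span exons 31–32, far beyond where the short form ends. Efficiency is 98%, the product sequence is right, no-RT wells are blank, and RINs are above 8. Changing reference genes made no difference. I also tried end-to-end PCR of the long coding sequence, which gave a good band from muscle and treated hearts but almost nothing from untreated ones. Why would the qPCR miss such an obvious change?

Your qPCR is probably also counting a third transcript, one that contains exons 31–32 but lacks the long form's 5′ end, most likely from an internal promoter. That would explain a Cq of 24 with almost no end-to-end product. Against that background, the long message could rise from 1 unit to 41 while the total moves only from 100 to 140.

Look for an antisense lncRNA starting inside your gene. Its promoter can fire both ways, as in mouse cardiac Trdn, making a sense RNA that splices an unannotated first exon onto the remaining 3′ exons. Your rat gene may differ, so check stranded heart RNA-seq for sense coverage resuming beside any such promoter.

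I'd work through it in this order:

1. Move the assay to the first splice junction where the long form diverges from the short one, keeping the forward primer upstream of any internal promoter, and tile a few more toward exon 31. Your existing cDNA should show strong induction upstream, dropping toward 1.4-fold where the extra transcript begins.
2. Map that start by 5′ RACE on untreated ventricle, then confirm it by RT-PCR from any new first exon.
3. If no junction separates the forms, use a northern with an exon 31–32 probe, or long-read sequencing, on both heart groups and muscle.

If that reveals plenty of full-length RNA in untreated hearts, look at translation or protein stability, though your end-to-end PCR argues against this.

For the paper, report the upstream assay alongside the end-to-end gel, since that junction may also detect intermediate isoforms. If untreated values sit near the detection limit, express the results relative to muscle, because a fold change over almost nothing is unreliable.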